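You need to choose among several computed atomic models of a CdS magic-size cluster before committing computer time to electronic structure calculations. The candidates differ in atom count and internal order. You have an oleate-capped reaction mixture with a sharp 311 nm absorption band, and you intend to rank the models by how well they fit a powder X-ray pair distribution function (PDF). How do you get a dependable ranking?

The customary route is to wash the mixture, dry it and fit the data, but washing can convert part of an oleate sample into ordinary quantum dots. Their longer-range correlations reward models that are too big and too ordered, however clean the starting spectrum was.

**Remedy:** Remake the clusters, preparing the cadmium precursor with phenylacetic acid and adjusting for its solubility and reactivity. Stop heating before dots nucleate, then incubate until absorption levels off. Wash only enough to remove free ligand, dry rapidly under vacuum and collect data soon afterward.

Control temperature during drying, storage and exposure, or you may fit the wrong isomer. The 311 nm solid can become the 322 nm form at 50 °C, and revert at 15 °C.

**Verification:** Support for phenylacetate is qualitative and laboratories disagree, so take spectra around each wash and after drying and scattering. The band should remain fixed and about 10 nm wide, with no new long-wavelength tail. If sharp PDF peaks persist beyond 10–20 Å, suspect dots and postpone the ranking.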